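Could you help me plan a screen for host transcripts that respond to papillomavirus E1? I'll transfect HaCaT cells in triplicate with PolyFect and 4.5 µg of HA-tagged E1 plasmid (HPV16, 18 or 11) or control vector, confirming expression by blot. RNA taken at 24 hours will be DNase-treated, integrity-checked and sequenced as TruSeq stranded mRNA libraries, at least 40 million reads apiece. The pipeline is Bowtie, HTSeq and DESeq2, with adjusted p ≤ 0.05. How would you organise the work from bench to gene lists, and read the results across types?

I'd first check that the methods suit the material. Poly(A) selection needs intact, polyadenylated RNA, which integrity-checked HaCaT RNA provides. Library biases should largely be shared across samples, and DESeq2 is designed for small replicate numbers, so I'd expect missed weak effects more than spurious strong ones.

Bowtie, however, assumes contiguous matches, whereas human mRNA is spliced. Genomic alignment will lose many junction reads, but similarly for a given gene in each condition, so this mainly costs power. Substituting STAR or HISAT2 is an easy improvement.

I'd also consider delivery, since HaCaT cells can transfect poorly. With 20% transfected, a fourfold induction would appear as 1.6-fold, while complete repression would leave 80% of the signal. Strong responses should survive, but unequal delivery could exaggerate differences between types, so I'd measure the HA-positive fraction alongside the blot.

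I'd go ahead, running three independent transfection rounds, each containing all four conditions, and preparing the twelve libraries together. I'd count with HTSeq set to reverse-stranded, inspect sample clustering, and fit one DESeq2 model with round and condition. Each E1 versus vector contrast gives a list at adjusted p ≤ 0.05, ranked by shrunken fold change. Concordant changes across all three suggest a shared E1 response, while those common to HPV16 and 18 are candidate high-risk responses. I'd require a direct contrast between types, at comparable E1 expression, before calling anything type-specific, then confirm leading genes by RT-qPCR in fresh transfections.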